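Can a control survive an extraction that ruins the measurement? When cells are lysed and their nuclei washed, the loosely bound gene regulator YAP1 slips off chromatin and appears soluble. Histones, the usual controls, hold tight and look normal. A sturdy association says little about a frailer one undergoing the same treatment.

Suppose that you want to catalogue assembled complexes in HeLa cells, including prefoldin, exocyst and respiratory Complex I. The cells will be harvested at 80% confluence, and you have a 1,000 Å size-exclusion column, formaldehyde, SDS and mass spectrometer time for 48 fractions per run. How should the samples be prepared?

These associations must also outlast extraction, and the least secure will go first. With formaldehyde followed by SDS, only covalently joined subunits stay together. Prefoldin could then reassure you as histones do, while Complex I, like YAP1, looks falsely free.

Crosslinking rescues YAP1, but here even 6% formaldehyde for 30 minutes leaves Complex I, which projects into the mitochondrial matrix, largely monomeric. Too few links probably form. Validate each compartment separately:

1. Titrate formaldehyde by immunoblot until tubulin is mostly larger than dimers and GAPDH mostly no larger than tetramers.
2. Add a known matrix complex, since those markers report only on the cytosol.
3. Extract in 4% SDS at 37 °C or below, and separate in 0.2% SDS.
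4. Run a native separation too, and use it for complexes that are intact there but monomeric in SDS.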